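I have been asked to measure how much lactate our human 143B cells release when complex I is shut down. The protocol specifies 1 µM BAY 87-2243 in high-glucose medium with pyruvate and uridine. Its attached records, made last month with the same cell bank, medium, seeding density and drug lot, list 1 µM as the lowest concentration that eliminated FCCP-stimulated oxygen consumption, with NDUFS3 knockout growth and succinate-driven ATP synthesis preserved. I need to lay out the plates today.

The usual approach is to take the dose from the protocol, and its flaw is that the number may belong to somebody else's cells. A concentration of BAY 87-2243 that fully blocks a human line can be around twentyfold too low for a mouse line. It may still slow growth, so the mistake is easy to miss.

If I were changing models, I would run a dose series, measuring basal respiration and then adding inhibitor, oligomycin, titrated FCCP, and rotenone with antimycin A. I would subtract the last rate and pick the lowest dose that brought the treated-to-vehicle FCCP ratio near zero. I would then check that it spared knockout growth over 72 hours, and that permeabilised cells lost ATP synthesis from pyruvate and malate while keeping it from succinate.

But these records come from the very cells I am using, under the same conditions. They cover maximal respiration as well as specificity. No dose is being transferred between models, so another titration would answer a settled question. I will use 1 µM as written.

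1. I will seed replicate wells at the protocol's density and include wells containing only medium.
2. Once the cells attach, I will give them fresh medium with a 1 mM stock diluted 1:1,000. Controls will get the matching 0.1% DMSO.
3. I will sample the medium immediately and after six hours, counting cells in parallel wells at both times.
4. I will assay lactate against a standard curve, diluting samples into its linear range and subtracting any change in the cell-free wells.
5. I will calculate release as the rise in concentration multiplied by medium volume, divided by the product of mean cell number and elapsed hours.
6. I will repeat this with independent cultures and report the treated-to-vehicle ratio with its confidence interval.

The plates can go in this afternoon.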